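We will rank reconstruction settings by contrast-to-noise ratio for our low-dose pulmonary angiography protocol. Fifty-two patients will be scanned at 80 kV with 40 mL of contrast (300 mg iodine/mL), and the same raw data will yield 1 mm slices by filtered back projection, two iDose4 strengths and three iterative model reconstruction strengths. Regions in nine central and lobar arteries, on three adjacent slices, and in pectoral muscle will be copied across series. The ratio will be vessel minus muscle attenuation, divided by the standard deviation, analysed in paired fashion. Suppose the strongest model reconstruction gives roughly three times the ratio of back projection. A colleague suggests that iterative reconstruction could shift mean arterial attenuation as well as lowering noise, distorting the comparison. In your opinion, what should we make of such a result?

Because every series comes from the same raw data and identical regions, the patient, bolus timing, dose and motion are shared. Pairing cancels those differences, but it cannot cancel a bias belonging to the algorithm. Subtracting muscle removes only a common offset, so a shift confined to bright vessels would survive.

Such a shift is possible, since reconstructions handle edges and partial volume differently. However, central and lobar arteries are many pixels wide, and their interior means are tightly constrained by the projections. With a rough vessel-to-muscle difference of 300 to 400 HU, even a 15 HU shift would change the ratio by only 4 to 5%. Explaining a tripling would take 600 to 800 HU, which is implausible. Tabulating the paired means and standard deviations separately will show the contribution of each.

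The denominator also differs in character, because model reconstruction changes noise texture and smooths uniform regions especially well. This leaves the measured ratio valid, but means that the visibility of small emboli need not improve in proportion.

The result should therefore be accepted as a real, roughly threefold gain in contrast-to-noise ratio, almost entirely because noise has fallen to about a third of its back projection value. The strongest model setting ranks first on the chosen measure, and any attenuation shift is most unlikely to alter that. A claim of better embolus detection would need a separate reader assessment.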